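If you were testing which bacteria a fluorescent protein sticks to, you would assume that opening up their surfaces with EDTA could only help. Yet some species that glow without it go dark with it. Possibly it strips the layer carrying the binding sites, or removes metals needed for binding. Either way, a step meant to expose something can produce a convincing negative. Let's carry that over to animal cells.

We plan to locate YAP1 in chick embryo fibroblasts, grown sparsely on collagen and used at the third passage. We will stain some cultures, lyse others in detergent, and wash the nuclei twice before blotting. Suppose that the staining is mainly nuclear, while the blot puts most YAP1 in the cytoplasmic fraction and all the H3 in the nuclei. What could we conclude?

Our detergent stands where the EDTA stood, and our nearly empty nuclear lane is the dark bacterium. Loosely held YAP1 may have leaked out while histones stayed. Trust that lane, and we might call a nuclear regulator cytoplasmic and inactive. In chick cells this is a suspicion, and even in mammalian cells labs get conflicting results that nobody has explained.

Now, the microbiologist can omit EDTA, but we have to lyse. Ordinary fractionation is fine when it agrees with imaging. When visibly nuclear YAP1 blots as soluble, crosslink the intact cells. Rinse them, add fresh 1 mM DSP in PBS for 30 minutes, and quench with 30 mM Tris for 15. Extract with 6 M guanidine, rinse five times, and cleave with DTT at 70°C for 10 minutes. Run a dish without DSP beside it. If we were losing bound YAP1, the crosslinked pellet should keep it while losing actin.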